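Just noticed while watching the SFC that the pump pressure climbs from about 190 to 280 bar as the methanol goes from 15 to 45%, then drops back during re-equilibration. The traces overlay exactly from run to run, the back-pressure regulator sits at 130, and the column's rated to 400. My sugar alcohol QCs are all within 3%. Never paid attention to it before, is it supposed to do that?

Yes, that's normal. Methanol is much more viscous than compressed CO2, so as its share rises, the pump needs more pressure to push the same flow through the column. The regulator holds the outlet at 130 bar, which means the drop across the column and tubing goes from about 60 to 150 bar, then falls as the starting mixture returns.

With overlaying traces, QCs within 3% and 120 bar to spare on the column, there's nothing to change. Save one of today's traces as a reference, since comparing against it is a quick way to spot a blockage or leak in future.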